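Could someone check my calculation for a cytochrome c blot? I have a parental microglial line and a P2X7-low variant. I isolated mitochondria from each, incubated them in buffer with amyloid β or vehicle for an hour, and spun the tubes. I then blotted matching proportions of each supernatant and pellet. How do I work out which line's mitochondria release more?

**Best answer:** Most people would start with supernatant/(supernatant + pellet), and that is right here. A soluble fraction can understate release when intact microglia have hours to export cytochrome c in microvesicles, a process that appears to depend on P2X7. You treated isolated mitochondria, so there were no cells to shed vesicles, and the released protein stayed in the buffer you sampled. Calculate that ratio for each tube, subtract the matching vehicle value, and compare the lines with a confidence interval across independent preparations.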